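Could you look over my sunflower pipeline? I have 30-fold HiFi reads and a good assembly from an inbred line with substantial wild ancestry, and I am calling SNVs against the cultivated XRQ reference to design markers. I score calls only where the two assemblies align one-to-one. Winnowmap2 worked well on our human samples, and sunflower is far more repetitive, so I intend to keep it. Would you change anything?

Start with minimap2. Despite their tie in humans, expect Winnowmap2 to give lower F1 in divergent plants. The evidence is limited, so score both. Wild sequence missing from XRQ yields reads that map confidently onto repeats within your scored regions, which can hurt more than polyploidy would. To check, simulate 10- and 30-fold reads from your assembly, retain those with most of their bases originating in one-to-one regions, and call again. If precision rebounds relative to unfiltered reads and stops falling with depth, those misplaced reads are responsible.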